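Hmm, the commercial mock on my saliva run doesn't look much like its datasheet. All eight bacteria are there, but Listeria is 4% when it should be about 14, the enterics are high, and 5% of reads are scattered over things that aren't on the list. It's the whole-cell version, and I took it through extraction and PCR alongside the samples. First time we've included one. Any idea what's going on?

This looks like incomplete lysis. Listeria is a tough Gram-positive, while enterics break easily and so gain share. Add or lengthen bead beating with 0.1 mm beads, trying one, three and five minutes with cooling. Run the matching DNA standard too, because if that's also skewed, PCR or analysis is responsible. Check that you're comparing against the datasheet's 16S-adjusted percentages.

The stray 5% is probably separate. Oral genera such as Streptococcus or Prevotella suggest carryover from your saliva samples or index misassignment. Near-matches to mock members suggest chimeras, so reduce cycles, while taxa shared with blanks suggest reagent contamination. If chimeras persist, compare another polymerase on the mock, since even high-fidelity enzymes can make many.

Some skew is normal, and comparisons between identically processed samples remain useful, though Gram-positives are probably undercounted. If you change extraction or PCR, change it for every sample.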